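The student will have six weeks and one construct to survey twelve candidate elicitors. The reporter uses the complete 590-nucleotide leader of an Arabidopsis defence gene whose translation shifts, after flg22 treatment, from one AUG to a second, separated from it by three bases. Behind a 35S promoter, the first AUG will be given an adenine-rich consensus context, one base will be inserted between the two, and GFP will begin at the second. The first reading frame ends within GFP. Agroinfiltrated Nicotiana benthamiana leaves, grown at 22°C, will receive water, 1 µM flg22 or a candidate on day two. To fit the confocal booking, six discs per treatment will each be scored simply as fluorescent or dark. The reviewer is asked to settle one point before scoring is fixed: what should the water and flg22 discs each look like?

The inserted base puts the two AUGs out of frame, so ribosomes starting at the first make no GFP. They stop inside GFP, well past its start, so reinitiation should contribute little. That tempts us to predict dark water discs and fluorescent flg22 discs. But darkness requires almost no initiation at the second AUG, and a shift in preference doesn't tell us that it was previously unused.

Will the consensus context ensure that? It should favour the first AUG, but even good contexts leak, and a ribosome that slips past meets the GFP start just four bases later. We are also driving transcription from 35S for two days before treatment. GFP is stable, so the confocal sees everything accumulated in that time, and modest leakage could easily score as fluorescent. Agrobacterium might add to this by stimulating defence, though we needn't assume it does.

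Could we instead get two dark sets? Strengthening the first AUG might blunt the switch, but that wouldn't remove basal GFP, and two days at 22°C normally gives good expression. Chlorophyll and wounded cells also fluoresce, but we can largely distinguish those by emission and location. The problem that remains is real GFP in the water control, which would make an active elicitor and an inactive one earn the same score.

So we should expect both sets to fluoresce, with water discs weaker and flg22 discs probably brighter. I'm fairly confident about the visible baseline, and less sure how far flg22 will rise above it. We'll replace fluorescent or dark with mean intensity from one quick image per disc, at fixed, unsaturated settings, relative to water discs from the same leaf. Before spending the booking on twelve candidates, we'll run water and flg22 alone to see whether six discs can resolve the difference.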